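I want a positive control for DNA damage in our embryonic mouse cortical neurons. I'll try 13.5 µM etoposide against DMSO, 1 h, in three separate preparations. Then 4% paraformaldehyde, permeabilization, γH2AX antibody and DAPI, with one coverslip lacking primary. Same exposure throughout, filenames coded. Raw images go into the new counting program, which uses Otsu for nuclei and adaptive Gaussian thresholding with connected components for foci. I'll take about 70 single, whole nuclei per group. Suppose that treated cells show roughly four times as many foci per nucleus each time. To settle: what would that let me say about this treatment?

Within minutes of dosing, etoposide enters the neuron and traps topoisomerase II on cut DNA. Although the cell no longer divides, it uses topoisomerase IIβ during transcription, so the target is present. As trapped complexes are processed into exposed breaks, kinases phosphorylate nearby H2AX, and foci grow over tens of minutes. At one hour the neuron is still signalling damage, with apoptotic fragmentation generally hours away. A brief rinse allows little loss of γH2AX before fixation preserves it.

The program could misread that nucleus. Adaptive thresholding can count background texture as foci, while connected components can merge crowded spots. However, background counts should affect control nuclei at least as much as treated ones, and merging mainly lowers treated counts. Both would tend to shrink the ratio. Inventing a fourfold rise would require a large, treatment-specific artefact in all three preparations, which is implausible with matched staining and exposure.

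The result would show that 13.5 µM etoposide for one hour reproducibly induces a γH2AX DNA damage response in these cultures and is a suitable positive control. The fourfold figure describes foci detected by this method and need not equal the fold change in double-strand breaks.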